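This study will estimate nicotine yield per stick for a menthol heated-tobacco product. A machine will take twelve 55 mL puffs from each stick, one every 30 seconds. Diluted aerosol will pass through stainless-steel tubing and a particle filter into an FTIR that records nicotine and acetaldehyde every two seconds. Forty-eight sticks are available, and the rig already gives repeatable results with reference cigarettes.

The conventional analysis would exclude the opening sticks and average the plateau. We will instead use the earliest sticks, because growing deposits can retain nicotine, depressing and delaying later readings even where cigarettes read consistently.

Every run will begin with clean, short lines and an unused filter. Dilution must preserve both sample flow and a measurable tail. A twelve-stick pilot will set run length, provisionally three, since evidence on the drift's onset is limited.

Yield will be Q × ∫(C − background) dt, tail included, using total diluted flow Q and diluted mass concentration C at identical temperature and pressure.

Retention will end before the first stick whose nicotine delay behind acetaldehyde has grown by over two seconds, or whose yield has fallen by over twice the standard deviation of replicate first sticks. These thresholds are unvalidated and will be reported with the mean and standard deviation of run averages.

Checks will comprise signal recovery after cleaning, air-only puffs for carryover, and pad collection with chromatography to detect droplet losses.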